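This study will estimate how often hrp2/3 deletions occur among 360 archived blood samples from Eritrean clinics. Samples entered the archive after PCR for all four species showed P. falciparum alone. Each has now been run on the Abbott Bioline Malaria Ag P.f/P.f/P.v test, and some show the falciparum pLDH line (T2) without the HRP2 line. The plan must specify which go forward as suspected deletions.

T2-only samples will be classed as HRP2-negative falciparum and genotyped for hrp2 and hrp3. That pattern leaves species unresolved when blood could contain P. malariae or P. ovale, because both can trigger T2. Reports of this are mixed, and anyone testing untyped patients should check it against PCR. Here, the entry PCR has already excluded those species, so the ordinary reading stands.

We will confirm adequate parasite DNA by amplifying single-copy control genes, then report confirmed deletions causing a negative HRP2 line as a proportion of evaluable samples, with a 95% interval.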